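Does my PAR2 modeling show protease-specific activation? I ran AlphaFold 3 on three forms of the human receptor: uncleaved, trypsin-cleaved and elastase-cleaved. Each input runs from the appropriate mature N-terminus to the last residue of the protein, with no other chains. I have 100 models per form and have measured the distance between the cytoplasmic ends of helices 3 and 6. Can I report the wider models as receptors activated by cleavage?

You could end up crediting cleavage for an opening caused by the other end of the protein. AlphaFold 3 can tuck the disordered C-terminal tail into the cavity that receives G protein or arrestin, where it acts as a substitute partner. Low pLDDT does not prevent this, and erasing the tail afterward leaves the helices where they were built.

The size of this bias is not established, so check your own models. Display the tail, count insertions, and compare those models' widths with the rest.

Then predict again with all three sequences ending at the same residue just after helix 8, chosen from structures and the pLDDT drop. Use 20 seeds with five models each. Confirm that helix 8 folds and that a nearby cut behaves similarly.

Plot the Cα distances 3.50 to 6.36 and 5.58 to 8.47, in generic numbering, as a two-dimensional histogram with active and inactive references marked. Opening that vanishes implicates the tail. Differences that remain between the shortened forms are hypotheses to test in signaling assays.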